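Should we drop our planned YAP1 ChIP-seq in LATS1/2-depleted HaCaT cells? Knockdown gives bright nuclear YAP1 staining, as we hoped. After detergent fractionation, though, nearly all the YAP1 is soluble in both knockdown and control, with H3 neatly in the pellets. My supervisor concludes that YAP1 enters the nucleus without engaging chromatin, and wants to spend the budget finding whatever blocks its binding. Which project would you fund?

Your only evidence that the pellet kept its proteins is H3, which grips DNA tightly. YAP1 attaches through other proteins and can wash away during native lysis while histones remain. Nuclear staining with a soluble blot may therefore be an extraction artifact. Before funding either project, repeat with the reducible crosslinker DSP.

For each 10 cm dish, withholding reductants until step 6:

1. Rinse off the medium. Add 6 mL PBS with 1 mM DSP, freshly diluted from DMSO, for 30 minutes at room temperature.
2. Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes, and wash three times with PBS.
3. Extract in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase. Crosslinked YAP1 stays with chromatin as most background dissolves.
4. Centrifuge at 15,000 × g for 10 minutes at 4°C. Rinse five times with 400 µL PBS, resuspend in PBS, and collect at 10,000 × g for 2 minutes.
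5. Because insoluble protein need not be chromatin-bound, sonicate briefly in 100 µL guanidine-free lysis buffer and digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C. Titrate the enzyme by DNA release on a gel. Spin at 20,000 × g for 30 minutes.
6. Add LDS buffer with DTT to both fractions, sonicate briefly, heat at 70°C for 10 minutes, and blot equal cell equivalents.

Expect about half the YAP1 to be released. Check H3 in the pellets, where it remains, and verify that actin is depleted.

This rests largely on qualitative blots, and nobody knows why only some labs see major loss, so run an uncrosslinked dish and matched staining. Ordinary fractionation remains suitable for nuclear-versus-cytoplasmic shifts when imaging agrees. If DSP reveals more nuclease-released YAP1 after knockdown, I would keep the ChIP-seq.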